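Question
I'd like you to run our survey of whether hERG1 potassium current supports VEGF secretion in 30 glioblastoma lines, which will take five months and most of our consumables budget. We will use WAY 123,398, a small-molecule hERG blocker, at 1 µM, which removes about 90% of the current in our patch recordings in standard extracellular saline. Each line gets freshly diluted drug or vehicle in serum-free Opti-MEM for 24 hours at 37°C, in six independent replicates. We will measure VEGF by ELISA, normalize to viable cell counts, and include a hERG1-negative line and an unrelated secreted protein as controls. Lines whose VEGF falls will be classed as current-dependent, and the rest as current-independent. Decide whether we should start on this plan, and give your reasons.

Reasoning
Your classification depends on an unchanged VEGF level meaning that the current was blocked and the cell didn't need it. The 90% block was measured in saline during a recording, though, and the survey needs it to hold in Opti-MEM for a day at 37°C. How might it fail?

Binding to serum is the usual explanation for lost potency, but your medium is serum-free and contains little protein, so I would set that aside. Fresh dilution removes the worry about aged working solutions, although the drug could still be degraded or taken up during incubation. The medium itself is harder to dismiss. Opti-MEM contains nutrients and supplements absent from saline, and its pH depends on carbon dioxide. From general hERG pharmacology, I know that blockers of this class cross the membrane and enter the open channel from inside. A change in drug entry, resting voltage or gating could therefore leave much of the current intact at 1 µM, especially in cells receiving no depolarizing pulses.

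Would your controls reveal that? The hERG1-negative line and the unrelated protein should both stay unchanged with a perfectly selective drug, but they would also stay unchanged with an inactive one. Cell counts and six replicates would only make the false negatives more precise. Even a few responders would not validate the rest, since partial block might suffice in the most sensitive lines.

I think useful block is somewhat more likely than not, but failure is a real risk, and nothing in these five months would distinguish it from current independence.

So I would not start the survey yet. First spend a week or two patching a few hERG1-positive lines in Opti-MEM at 37°C and incubator pH, comparing vehicle with 1 µM drug on initial exposure and after 24 hours. Keep the cells in their incubation medium and read the first test pulses, so that the recording does not create the block. If inhibition stays near 90%, run your plan as written. Otherwise, find a concentration that achieves it while sparing your specificity controls, and use that.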